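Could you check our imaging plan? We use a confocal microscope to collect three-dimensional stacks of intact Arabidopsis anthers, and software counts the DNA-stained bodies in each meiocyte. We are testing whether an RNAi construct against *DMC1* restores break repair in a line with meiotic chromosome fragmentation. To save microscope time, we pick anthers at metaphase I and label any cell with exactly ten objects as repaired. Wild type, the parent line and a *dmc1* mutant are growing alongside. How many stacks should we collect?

Every object your software counts at metaphase I still has its sister chromatids joined. Cohesion probably keeps broken pieces in place, so ten objects can hide damage however many stacks you take. Image anthers at anaphase II to early telophase II instead, aiming for at least 50 cells per line from several plants. Count fragments and bridges, checking by eye that the software keeps small pieces. Then compare seeds per silique with *dmc1*. Call repair restored only if breaks demonstrably form and late fragmentation stays near the *dmc1* level, with seed set agreeing.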